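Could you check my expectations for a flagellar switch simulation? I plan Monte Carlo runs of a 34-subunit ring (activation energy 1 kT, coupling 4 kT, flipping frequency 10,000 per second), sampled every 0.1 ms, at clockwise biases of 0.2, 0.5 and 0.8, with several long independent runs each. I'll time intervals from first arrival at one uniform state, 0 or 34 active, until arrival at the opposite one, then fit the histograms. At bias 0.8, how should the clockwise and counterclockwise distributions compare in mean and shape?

With 4 kT coupling, the ring sits near a uniform state, and most newly formed domains collapse before one spreads all the way round. Could your timing rule manufacture the distribution's shape? It ignores failed excursions and adds one ring crossing to each wait. Crossings should take roughly milliseconds to tens of milliseconds, against waits of roughly hundreds of milliseconds or more, so the rule only depletes the shortest bins. The rest reflects rare, nearly memoryless escape.

At bias 0.8, expect both distributions to be essentially single exponentials, with the clockwise mean about four times the counterclockwise mean (0.8/0.2). On semilog axes, both tails should be straight, with the counterclockwise one about four times steeper.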